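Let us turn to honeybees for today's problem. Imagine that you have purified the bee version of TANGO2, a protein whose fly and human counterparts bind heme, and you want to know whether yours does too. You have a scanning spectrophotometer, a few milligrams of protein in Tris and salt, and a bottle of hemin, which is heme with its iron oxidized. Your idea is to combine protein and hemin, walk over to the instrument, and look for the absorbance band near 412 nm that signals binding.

A flat trace from that one scan could make you call a heme binder a nonbinder. You would make exactly that mistake with HtpA, a TANGO2 relative from the bacterium Shewanella oneidensis. Without reductant, purified HtpA takes more than four hours to show its band. With 5 mM dithiothreitol, or DTT, the band arrives earlier and grows larger. We cannot assume that the bee protein behaves this way, but if it does, you will have gone to lunch before there is anything to see.

So give it the day. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. Make two reactions, one with 5 mM fresh DTT and one without. To each, add 10 µM hemin, freshly dissolved in DMSO. At the same moment, make hemin-only and protein-only controls for both conditions. That gives you six tubes, all growing old together at 20 °C in the dark.

Scan them from 300 to 600 nm at once, at half an hour, and hourly until six hours have passed. Six is a practical choice, with no guarantee attached. Keep following the DTT tubes too, because you cannot count on DTT to abolish the wait.

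Now for the arithmetic. Take the buffer spectrum off everything. Then, from each mixture, subtract its two controls of the same age. Any band that hemin produces by itself does not count.

If you see a prompt, steady band in both conditions, use quick scans from then on. If it comes late or needs DTT, choose the clearer condition, let the signal level off, and make sure that a nonbinding protein treated identically gives nothing. If there is no band, verify that your protein is folded, and then try sodium dithionite without oxygen, again with matched controls. Should that fail too, write that you detected no binding under those conditions.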